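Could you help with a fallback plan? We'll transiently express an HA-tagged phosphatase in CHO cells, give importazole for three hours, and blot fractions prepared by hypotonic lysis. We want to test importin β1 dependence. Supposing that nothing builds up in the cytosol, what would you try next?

You're relying on inhibited cells to keep providing your probe. When an inhibitor also hampers that provision, the signal falls whatever the process is doing. Bafilomycin can wipe out a senescence stain in cells that still look senescent, probably by disabling the lysosomal enzyme behind the colour.

For you, a dwindling phosphatase pool could cancel the build-up, and you'd dismiss a drug that worked.

Within three hours, importazole can lower transiently expressed proteins in HeLa enough to weaken the cytosolic band despite blocked import. Reports are mixed, so check in CHO before increasing the dose. Add a non-nuclear HA protein under the same promoter, and compare drug and vehicle whole lysates for both, as they needn't fall together. Then quantify both fractions in three experiments, counting only nuclear loss beyond the general decline as evidence of import dependence.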